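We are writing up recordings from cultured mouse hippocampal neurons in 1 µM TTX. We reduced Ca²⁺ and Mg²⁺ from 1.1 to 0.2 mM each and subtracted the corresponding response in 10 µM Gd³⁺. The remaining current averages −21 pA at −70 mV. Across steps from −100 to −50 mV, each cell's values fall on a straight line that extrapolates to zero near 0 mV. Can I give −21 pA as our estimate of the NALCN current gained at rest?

Yes, the direct measurement is adequate here. A resting measurement misleads when low divalents also recruit a voltage-dependent outward current that Gd³⁺ blocks, as can happen in neocortical cultures. That current cancels part of the inward response, bends the current-voltage relation, and pulls its reversal well below 0 mV. One would then estimate NALCN near −100 mV and scale by driving force.

Your difference current stays straight through the resting range and points to NALCN's expected reversal, so there is nothing to correct.

For each cell, take the currents at −70 mV and calculate [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)]. Report the mean with its confidence interval and the numbers of cells and cultures. Include the current-voltage plot so that readers can see why the resting value is sound.

Describe the result as the Gd³⁺-sensitive current gained in low divalents, consistent with NALCN. Because Gd³⁺ blocks other channels too, assigning it firmly to NALCN would take a knockout or knockdown.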